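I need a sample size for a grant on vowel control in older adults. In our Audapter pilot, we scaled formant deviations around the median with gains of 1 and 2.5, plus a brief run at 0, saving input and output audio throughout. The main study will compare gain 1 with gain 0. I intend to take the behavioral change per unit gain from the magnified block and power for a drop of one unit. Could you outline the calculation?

The assumed drop of one unit matters most here. Magnification can be accurate while gain 0 removes only about half the deviation, because processing errors dominate when the requested deviation is tiny. That fraction may differ on your equipment, so get it from your brief run.

Retrack the input and output files with independent offline software, averaging over 40–60% of each vowel. Put F1 and F2 in cents, c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. Find D = sqrt(c1² + c2²) per trial and R = mean output D / mean input D per person. Verify that gain 1 returns roughly 1, and screen for bad tracks and fixed offsets.

Next, multiply your behavioral slope by 1 − R, using R at gain 0. Divide by the expected standard deviation of paired differences, and enter that effect size in a paired power calculation. Halving the effect roughly quadruples the required sample. Allow extra recruitment for failed attenuation, defined beforehand as R of 1 or more, and state that equal behavioral slopes in both directions are an assumption.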